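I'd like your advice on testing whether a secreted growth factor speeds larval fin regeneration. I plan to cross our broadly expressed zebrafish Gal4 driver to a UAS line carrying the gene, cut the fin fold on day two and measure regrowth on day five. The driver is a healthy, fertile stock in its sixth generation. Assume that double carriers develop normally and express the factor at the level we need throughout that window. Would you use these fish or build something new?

Use the fish you have. The time to worry about a Gal4 driver is when you are making a new one for broad, sustained expression with the VPR activation domain. Delivered by Tol2 under the ubiquitin B promoter, Gal4-VPR kills essentially all embryos even below a routine dose, and QF-VPR is the right replacement.

Your stock is healthy after six generations, and on your assumptions it drives enough of this very effector without disturbing development. There is no lethality to cure. Rebuilding would cost months, require a QUAS version of the effector and might leave you with a weaker driver.

Set up the cross and identify the double carriers, keeping driver-only siblings as the main comparison. Anaesthetize the larvae and cut at the same landmark in each. Photograph them immediately and again on day five, then measure regrowth without knowing their genotypes. Repeat with independent clutches so that one pair of parents does not determine the answer. Go ahead with the existing Gal4 line.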